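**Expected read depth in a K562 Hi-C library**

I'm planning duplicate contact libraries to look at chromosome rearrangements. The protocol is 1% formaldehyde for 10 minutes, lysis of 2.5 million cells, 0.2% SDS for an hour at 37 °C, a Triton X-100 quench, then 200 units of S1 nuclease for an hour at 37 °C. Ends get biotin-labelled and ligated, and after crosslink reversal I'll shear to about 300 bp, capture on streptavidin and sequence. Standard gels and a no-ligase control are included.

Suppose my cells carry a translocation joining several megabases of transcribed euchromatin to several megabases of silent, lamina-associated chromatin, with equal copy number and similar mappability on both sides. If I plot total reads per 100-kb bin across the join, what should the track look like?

Total reads in a bin depend on how many ends are cut, labelled, ligated and mapped there. With copy number and mappability matched, my main question is whether S1 makes usable ends more readily on the active side.

In native nuclei I would take that seriously. Here, though, the fixed chromatin first spends an hour in SDS, which removes or denatures much of the protein and loosens its packing, and then an hour with ample enzyme. Both steps should narrow accessibility differences. Exposed promoters may still be cut preferentially, but a 100-kb bin averages over roughly 500 nucleosomes. As a rough illustration, threefold extra cutting over 2% of a bin adds only 4% to its total. A large step would need the bulk of the silent chromatin to resist digestion, which seems unlikely after this treatment.

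I also wonder whether lamina-associated DNA could be lost as insoluble material. But nothing here selects a soluble chromatin fraction, and crosslinks are reversed before shearing, so both sides should be recovered similarly. Their different contact partners mainly change where the mates map, with much less effect on each bin's total.

I expect a roughly flat track, with similar depth on both sides, ordinary bin-to-bin scatter and at most a slight tilt towards the euchromatin. The translocation should show itself in the contact map, as strong contacts between the two partner regions that decay away from the breakpoint, without a pronounced step in coverage.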